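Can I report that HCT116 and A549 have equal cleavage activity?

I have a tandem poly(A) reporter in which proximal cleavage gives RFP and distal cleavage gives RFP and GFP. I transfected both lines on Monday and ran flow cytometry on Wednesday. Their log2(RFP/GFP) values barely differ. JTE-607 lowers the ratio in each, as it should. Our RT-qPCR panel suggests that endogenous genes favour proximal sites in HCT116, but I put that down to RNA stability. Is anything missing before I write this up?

Best answer: Monday to Wednesday means that your signal came almost entirely from unintegrated plasmid. In that state a reporter can make different lines look alike. Your JTE-607 response shows that it detects inhibition within a line, which does not validate a comparison between lines. Integrating it with piggyBac may recover the difference your panel suggests, so do that before concluding anything.

1. Use a weak proximal site and a strong distal one. The long isoform can be a small minority even then, and extra spacing reduces it further, so check that GFP is measurable.
2. Place the cassette under a doxycycline-inducible promoter between piggyBac repeats, supplying rtTA and a selection marker. Also build a version without the proximal site.
3. Co-transfect with transposase. Make three independent polyclonal pools per construct in each line to average over insertion sites.
4. Select and passage for about two weeks. Carry an unselected, no-transposase culture alongside. When doxycycline no longer makes it fluoresce, free plasmid has cleared.
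5. Induce both lines together and run flow at about 48 hours, having confirmed a stable ratio in a 24–72 hour pilot.
6. Take median log2(RFP/GFP) among RFP-positive cells and subtract that line's control value to correct for translation differences. Higher means more proximal usage. Each pool is one replicate.
7. Compare the direction with your panel, adding intronic sites, where the bias may be clearer. Optionally, titrate JTE-607 from 0.1 to 10 µM. The more active line should show the steeper fall.

Don't assume that using less DNA or matching brightness will do instead. Chromatin, elongation rate or copy number could be responsible, but the cause is untested. The evidence is also too narrow to supply a correction factor for Wednesday's numbers, which is why the endogenous check matters.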